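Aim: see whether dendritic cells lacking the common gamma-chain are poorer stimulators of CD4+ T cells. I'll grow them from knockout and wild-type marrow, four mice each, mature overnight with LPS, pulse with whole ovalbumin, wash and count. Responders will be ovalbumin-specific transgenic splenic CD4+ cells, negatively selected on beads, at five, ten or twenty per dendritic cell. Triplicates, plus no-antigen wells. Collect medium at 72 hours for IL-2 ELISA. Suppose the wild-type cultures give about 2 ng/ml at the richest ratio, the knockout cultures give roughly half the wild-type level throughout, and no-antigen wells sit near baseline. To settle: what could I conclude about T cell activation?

Dendritic cells process ovalbumin and present its peptides on MHC II, and the responding T cells secrete IL-2. The ELISA measures what has accumulated by 72 hours, which is secretion minus consumption.

Could consumption explain the gap? The gamma-chain is part of the IL-2 receptor, but only the dendritic cells lack it, and any loss of uptake by them would leave more IL-2 in the knockout wells. The responders are the same in both groups. They would have to consume much more with knockout stimulators, and a steady twofold gap across a fourfold range of ratios fits reduced production much better. Near-baseline no-antigen wells show that the response depends on antigen.

Provided the difference holds across the four mice per genotype, with triplicates averaged, I can conclude that gamma-chain-deficient dendritic cells are poorer stimulators of antigen-specific CD4+ T cell activation, as measured by IL-2. They yield about half as much, roughly 1 ng/ml against 2 ng/ml at the richest ratio. Which step in stimulation is impaired is a question for the next experiment.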